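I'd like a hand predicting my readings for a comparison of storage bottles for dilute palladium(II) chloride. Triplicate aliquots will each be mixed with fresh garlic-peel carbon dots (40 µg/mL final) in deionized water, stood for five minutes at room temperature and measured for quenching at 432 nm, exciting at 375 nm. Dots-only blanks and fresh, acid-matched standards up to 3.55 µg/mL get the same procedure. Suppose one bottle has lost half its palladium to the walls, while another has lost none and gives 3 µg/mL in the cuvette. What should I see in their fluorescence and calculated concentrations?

Palladium stuck to the bottle never reaches the cuvette, so with identical dilution, the depleted sample supplies 1.5 µg/mL and quenches less. Acid can affect the dots, but your matched standards account for that. Palladium's own absorption at 375 nm is also negligible, since at roughly 20 µM it should contribute only about 0.01 absorbance or less, and the standards share it.

If your calibration follows linear Stern–Volmer behaviour, F₀/F = 1 + Kc, where F₀ is the dots-only signal. Halving the concentration then halves F₀/F − 1. For illustration, if the blank reads 100 and the intact sample reads 50, the depleted sample will read about 67. Your standards will set the actual intensities, and both samples fall within their range.

Expect the blank to be brightest, the depleted sample intermediate and the intact sample dimmest. The calculated cuvette concentrations should be about 1.5 µg/mL for the bottle that lost palladium and 3 µg/mL for the other, corresponding to 50% and 100% recovery.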